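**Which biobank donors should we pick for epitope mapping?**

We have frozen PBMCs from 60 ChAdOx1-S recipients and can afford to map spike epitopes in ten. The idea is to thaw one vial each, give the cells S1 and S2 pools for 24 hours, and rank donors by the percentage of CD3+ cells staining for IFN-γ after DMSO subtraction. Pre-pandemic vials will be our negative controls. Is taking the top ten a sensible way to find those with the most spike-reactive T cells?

**Best answer**

Shorten the screen to eight hours before you spend any vials. With a day of spike stimulation, bystanders such as MAIT, γδ T and NK cells can become the bulk of the IFN-γ+ population, in a response requiring the IFN-γ receptor. MAIT cells respond in frozen ChAdOx1-S samples too, and they sit inside your CD3 gate. A donor could therefore rank highly on cells that have no spike epitope to map.

Your controls won't expose this. The effect is peptide-dependent, so it outlasts DMSO subtraction, and unexposed donors show little MAIT response. Adding CD69 won't help either, since activated MAIT cells express it.

Plate 10^6 cells per U-bottom well with 1 μg/ml of each pool, plus a matched DMSO well below 1% v/v. Four hours in, add 5 μg/ml brefeldin A and 2 μM monensin, and stain four hours later.

If you're tied to 24 hours, a workable option is to remove TCRγδ+ cells and Vα7.2+ CD161-high cells from the CD3 gate first. Either way, rank donors on their background-subtracted CD4 and CD8 responses and map the top ten.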